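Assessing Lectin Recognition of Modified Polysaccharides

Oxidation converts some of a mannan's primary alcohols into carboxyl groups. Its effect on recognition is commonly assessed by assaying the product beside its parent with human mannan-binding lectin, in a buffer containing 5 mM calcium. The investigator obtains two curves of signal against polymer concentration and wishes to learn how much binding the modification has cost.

These curves arise from calcium-dependent capture and detection, so they reflect the buffer as well as the polymer. Although 5 mM calcium far exceeds the carboxyl groups present, it can selectively understate the product's binding. Concentrations of 30 mM and above may repair part of the shortfall.

Both polymers should therefore be titrated at 5, 30 and 100 mM throughout the assay. At matched, unsaturated, blank-subtracted signal, calculate R = product concentration / parent concentration. Report every R, taking the start of its plateau as the loss calcium cannot reverse. Other lectin–polymer pairs require their own series.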